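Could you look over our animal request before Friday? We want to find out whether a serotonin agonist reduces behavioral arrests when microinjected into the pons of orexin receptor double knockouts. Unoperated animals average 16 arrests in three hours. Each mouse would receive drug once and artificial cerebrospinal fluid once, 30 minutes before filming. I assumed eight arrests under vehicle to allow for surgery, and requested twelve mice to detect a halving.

First, replace your eight arrests with about 0.8. A pontine cannula combined with infusion just before filming can leave only around 5% of the unoperated count, so your agonist would have almost nothing to reduce.

For 80% power at a two-sided 5% level, a crossover needs n = 7.85 × [1/m + 1/(Rm)] / (ln R)² mice, where m is each mouse's total expected vehicle count and R is the rate ratio. With R = 0.5, your assumption gives seven mice, whereas mine gives 62. Retaining 2% or 10% of baseline gives 154 or 31, all before extra session variability.

The 5% figure has little evidence behind it, so request a pilot first. Film the same animals unoperated, recovered but uninfused, and after vehicle, which separates the implant's effect from the infusion's. Then try raising the vehicle count through habituation, longer recovery, remote infusion or palatable food. None is a proven remedy. Size the main experiment by negative binomial simulation from the counts you achieve, and commit to twelve mice only if that supports it.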